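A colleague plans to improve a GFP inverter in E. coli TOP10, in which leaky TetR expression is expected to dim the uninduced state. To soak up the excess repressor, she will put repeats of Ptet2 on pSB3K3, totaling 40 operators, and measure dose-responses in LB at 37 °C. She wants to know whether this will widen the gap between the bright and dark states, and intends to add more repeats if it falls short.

Soaking up TetR is sensible, but she should change the repeat unit. Under these conditions, bare tetO arrays alter output more than Ptet2 arrays with the same operator count, so her plan uses the weaker decoy. She should not rely on a fixed ratio to convert between them.

Simply disabling the promoters may not help. Transcription initiation might hinder TetR binding, but spacing and flanking DNA also differ between the designs and could be responsible. Adopting the complete bare-operator layout works in either case. I recommend these steps.

1. Join operators with varied spacers of 10–30 bp, leave out sigma factor binding elements, and put a terminator downstream.
2. Make arrays of 10, 20, 40 and 80 operators. Sites per cell equal repeats × operators per repeat × plasmid copy number, so at about ten copies these supply 100–800 sites.
3. Run a full inducer series for each, with empty pSB3K3 as the reference, because the vector can itself change growth and output.
4. Fit f(I) = αk + kKⁿ/(Kⁿ + Iⁿ), where I is inducer concentration, αk is the floor, k is amplitude, K is the midpoint and n is steepness. Fold induction is (αk + k)/(αk). Leave K unreported for any nearly flat curve.
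5. Digest the plasmids after passaging, since repeats are occasionally lost, and examine single cells, since TetR decoys generally add noise.

Length deserves as much attention as the repeat unit. Tens of bare operators can roughly triple fold induction in a leaky inverter like hers, but strong decoys can cost tenfold or more in sensitivity, and a few hundred operators per plasmid can flatten the response. Adding repeats indefinitely is therefore a poor fallback.

She should build the bare-operator series and keep its shortest member that separates the two states well enough.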